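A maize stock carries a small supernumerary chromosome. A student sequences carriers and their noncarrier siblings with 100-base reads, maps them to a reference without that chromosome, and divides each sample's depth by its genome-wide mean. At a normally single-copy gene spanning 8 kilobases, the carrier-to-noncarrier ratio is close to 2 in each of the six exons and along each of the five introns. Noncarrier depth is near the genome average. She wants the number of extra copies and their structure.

Depth is proportional to the number of copies whose reads align. A noncarrier contributes two copies. A carrier contributes those two plus n extra copies, whose reads align with relative efficiency f. The normalized ratio is therefore

R = (2 + nf)/2.

In conserved exons f is near one, which gives n ≈ 2R − 2.

In introns, the extra term can vanish for two reasons. Retrocopies supply no intron reads, while complete copies with highly divergent introns supply reads that cannot align. Both leave the intron ratio near one. Excess confined to exons thus needs structural evidence, such as long reads examined with both genomic and splice-aware aligners.

Here, however, the intron ratio is 2, matching the exons. The extra introns exist and their reads align, as expected for a young duplicate, so that ambiguity does not arise. Normal noncarrier depth also means that a weak denominator is not inflating R.

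The student can read the coverage in the usual way. Since n ≈ 2 × 2 − 2 = 2, carriers have about two extra copies of the 8-kilobase gene, introns included.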